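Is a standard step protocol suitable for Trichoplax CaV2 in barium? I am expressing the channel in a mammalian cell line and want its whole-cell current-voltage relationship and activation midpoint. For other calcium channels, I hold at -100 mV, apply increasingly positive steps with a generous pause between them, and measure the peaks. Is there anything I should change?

**Best answer:** Add a 50 ms prepulse to -200 mV immediately before every test step. Otherwise, this channel's Ba2+ current dwindles with successive pulses, even if you pause a full minute at -100 mV. Your later, more positive steps would read too small, probably pulling the peak and midpoint negative.

Start with 30 s between sweeps, and watch the leak, because -200 mV strains seals. To verify the fix, repeat a +10 mV step with and without the prepulse. Peak amplitude should stay level when the prepulse is included.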